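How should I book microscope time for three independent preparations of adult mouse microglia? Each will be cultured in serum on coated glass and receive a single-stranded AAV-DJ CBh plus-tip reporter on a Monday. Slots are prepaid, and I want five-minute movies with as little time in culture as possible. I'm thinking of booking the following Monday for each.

Best answer. Your whole calendar hangs on a rule-of-thumb delay. A figure quoted for an entire technology can be far off for one version in one setting, and repeating it across replicates won't expose the error. If your vector beats AAV's customary week, all three preparations will age needlessly.

In serum-cultured neonatal mouse microglia, this vector can produce dim, homogeneous, trackable labelling within two days, without detectably inducing inflammatory markers. Nobody knows why, other labs report mixed outcomes, and adult cells may differ.

So spend one small preparation on timing before you pay. Dose at 5 × 10^4 genomes per cell, plus a third and three times that. Count fluorescent cells and film on days two, four and seven, checking Nos2, Ptgs2 and Il1b against untreated and LPS wells. Then book all three replicates at the earliest interval that gives trackable comets with a quiet baseline.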